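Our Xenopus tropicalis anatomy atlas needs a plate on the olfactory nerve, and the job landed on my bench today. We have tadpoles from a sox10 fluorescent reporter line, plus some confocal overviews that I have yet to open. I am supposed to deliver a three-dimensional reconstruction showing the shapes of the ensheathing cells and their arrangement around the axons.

Before tracing anything, I need to know whether this reporter shows the sheath. In larval X. laevis, sox10-GFP lights up only scattered round cells, chiefly superficial and still unidentified, even with antibody enhancement. It takes vimentin to see the fusiform wrapping cells, roughly 300 per nerve. If our line behaves similarly, my plate would get shape, position, and abundance wrong.

I can't assume that it does, because labs disagree and mine is another species and line. I'll test both markers together.

I'll electroporate dextran into the nose, wait about three days, fix for an hour, and slice horizontally at 300 µm. My starting conditions will be anti-vimentin at 1:250 for two nights at 4°C, plus a nuclear dye. Cross-sections at three levels along the nerve should tell me which label surrounds the axon bundles.

If only vimentin does, I'll reconstruct those cells as putative ensheathing glia and caption the others simply as reporter-positive. Full cell shapes will need single-cell dextran fills, because a cytoskeletal stain leaves out the margins.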